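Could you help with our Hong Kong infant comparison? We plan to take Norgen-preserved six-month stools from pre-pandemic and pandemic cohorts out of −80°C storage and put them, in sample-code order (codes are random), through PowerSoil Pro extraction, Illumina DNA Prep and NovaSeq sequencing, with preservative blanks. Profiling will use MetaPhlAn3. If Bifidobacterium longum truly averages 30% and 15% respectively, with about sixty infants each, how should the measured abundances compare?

The first thing I would consider is batch variation, since extraction lots, library preparations and sequencing runs can all shift measured abundances. To erase or mimic a 15-point gap, those shifts would need to be large and aligned with cohort. Processing in random code order spreads both cohorts across batches, so batch effects should add a little scatter without a consistent bias between groups.

Storage time is not randomised, because the pre-pandemic stools are presumably older. However, DNA in Norgen preservative at −80°C should change very little over a few years, and the bacteria cannot keep growing. Hiding your difference would require the older samples to lose more than half their B. longum DNA relative to everything else, which is implausible under those conditions.

There is also the efficiency of the method itself. Bifidobacteria have tough cell walls, and MetaPhlAn3 reports abundance relative to the organisms it recognises, so the percentages need not equal true cell fractions. PowerSoil Pro includes bead beating, though, and B. longum is well represented in the marker database. As a rough illustration, even recovering it at half the efficiency of everything else would turn samples at 30% and 15% into about 18% and 8%, preserving the direction and approximately the ratio. I would expect less distortion than that.

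You should see B. longum at roughly twice the relative abundance in the pre-pandemic cohort, with means in the neighbourhood of 30% and 15%. Individual infants will overlap widely. Assuming a between-infant standard deviation of roughly 25 points, sixty per group gives a standard error of about 4.6 points on the difference, so the gap will probably be detectable, although the observed ratio may not be exactly two. I would go ahead with the workflow as planned.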